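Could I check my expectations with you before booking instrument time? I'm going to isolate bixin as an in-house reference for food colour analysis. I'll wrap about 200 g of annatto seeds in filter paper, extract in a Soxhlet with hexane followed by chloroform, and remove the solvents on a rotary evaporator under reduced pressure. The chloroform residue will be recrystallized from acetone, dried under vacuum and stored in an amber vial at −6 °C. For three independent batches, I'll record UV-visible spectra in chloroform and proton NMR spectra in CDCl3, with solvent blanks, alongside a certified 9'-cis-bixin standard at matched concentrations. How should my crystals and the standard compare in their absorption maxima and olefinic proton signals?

The Soxhlet step stands out, because extracted bixin sits in boiling chloroform for hours, and heat can convert the natural 9'-cis form to all-trans. However, chloroform boils at only about 61 °C, and extensive conversion generally needs stronger heating, intense light or a catalyst such as iodine. You might form a little trans isomer, but the bulk should remain cis and crystallize as such. Evaporation under reduced pressure and cold storage in amber glass add very little exposure.

All three batches should therefore match the certified standard. In chloroform, expect maxima at roughly 470 and 502 nm, with a shoulder near 445 nm. Samples and standard should agree within a nanometre or two, with similar band shapes and absorbances at matched concentrations.

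In CDCl3, the olefinic patterns should be essentially superimposable. Look for the distinctive one-proton H-8' doublet at roughly 7.95 ppm, the H-8 doublet near 7.45 ppm, overlapping chain signals at about 6.3–6.9 ppm, and two doublets near 5.9 ppm for the protons next to the carbonyls. These terminal doublets have couplings of about 15–16 Hz because their own double bonds are trans, even in cis-bixin.

The all-trans isomer lacks the 7.95 ppm doublet, so integrating it against the three-proton methoxy singlet near 3.8 ppm will confirm the geometry from the spectra you already plan to record. Go ahead and book the time.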